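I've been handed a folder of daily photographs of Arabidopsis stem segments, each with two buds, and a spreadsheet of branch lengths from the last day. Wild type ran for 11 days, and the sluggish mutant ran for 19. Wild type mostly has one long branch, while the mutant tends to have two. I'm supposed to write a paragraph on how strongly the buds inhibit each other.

First I'll measure the earlier photographs and trace each segment's path, upper bud length against lower, day by day. I need to know whether those two branches grew at the same time. One could have dominated, stalled and let the other draw level, and my final score, longer/(longer + shorter), would sit near 0.5 either way. I can't dismiss that as rare, since it can drag down a whole genotype's mean. I'll count diagonal, axis-bound and sharply bent paths, and write "weaker inhibition" only if the mutant's pairs travel the diagonal.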